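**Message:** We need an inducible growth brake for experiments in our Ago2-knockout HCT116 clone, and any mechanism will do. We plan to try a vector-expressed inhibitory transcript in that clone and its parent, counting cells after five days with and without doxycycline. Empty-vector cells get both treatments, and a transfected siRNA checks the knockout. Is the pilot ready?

**Reply:** Doxycycline itself can slow growth, but your empty-vector wells cover that.

With one component gone and only an endpoint measured, a fallback could conceal the loss, as when a fragment of the protein Alix loses one contact with its partner Gag but hangs on by another. Indeed, expressed shRNAs can survive an Ago2 knockout that stops transfected siRNAs, probably by using other Argonautes. Results vary among labs, so anyone claiming RNAi independence should check with an expressed seed-acting control.

That error requires a claim about mechanism, though, and you are making none. A brake that works through Ago1 serves you as well as any other. Run the pilot as written, and adopt the construct if induction slows the knockout sufficiently relative to empty vector.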